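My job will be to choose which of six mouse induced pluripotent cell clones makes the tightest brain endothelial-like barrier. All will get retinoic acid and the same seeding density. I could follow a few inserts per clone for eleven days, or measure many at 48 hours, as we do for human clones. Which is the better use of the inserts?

The second option gives unfamiliar cells a single chance, at a time chosen for quick ones. Such tests confuse pace with capacity. Sulfonamide-resistant E. coli mutants are missed this way, because plates are read at two days and their colonies can need a week.

I might likewise keep the fastest clone and discard the tightest. I can't be sure that these clones are slow, but cells made from mouse embryonic stem cells are, giving about 140 Ω·cm² on day 3 and 350–400 by day 7.

So I'll take the eleven days. I'll coat with collagen IV/fibronectin, feed daily with 10 µM retinoic acid, and measure resistance at each feed. Then I'll rank the clones by plateau height, extending any that are still climbing.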